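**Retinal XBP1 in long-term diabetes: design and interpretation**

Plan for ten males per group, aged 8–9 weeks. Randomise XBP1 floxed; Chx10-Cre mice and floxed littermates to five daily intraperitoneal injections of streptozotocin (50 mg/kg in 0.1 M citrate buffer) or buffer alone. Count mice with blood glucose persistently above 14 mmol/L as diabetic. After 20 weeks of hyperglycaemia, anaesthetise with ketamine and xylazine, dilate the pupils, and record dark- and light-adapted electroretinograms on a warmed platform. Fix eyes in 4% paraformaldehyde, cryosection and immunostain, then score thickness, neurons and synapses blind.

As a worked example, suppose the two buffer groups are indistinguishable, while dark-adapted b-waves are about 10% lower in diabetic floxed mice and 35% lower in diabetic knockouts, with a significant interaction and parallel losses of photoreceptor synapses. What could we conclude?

The result to explain is the extra deficit in diabetic knockouts, so any artefact must act selectively on that group. Streptozotocin is the first candidate, since it is an alkylating agent that buffer controls never receive, and an XBP1-deficient retina might tolerate it poorly. However, it is cleared quickly, depends largely on GLUT2 for uptake and, at these low doses, preferentially damages beta cells. Direct toxicity would have to cause substantial, genotype-specific synaptic loss still evident five months later. Sustained hyperglycaemia is much the likelier cause. An early electroretinogram or an insulin-treated group could test this further, but the interpretation need not wait for either.

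Ketamine and xylazine also do more than immobilise: they can raise glucose, cool the animal and cloud the lens, all of which can alter the recording. Yet all groups receive the same anaesthetic and dilating drops, temperature is supported, and an acute recording effect would not remove synapses. Likewise, citrate, fixation and sectioning are shared, and tissue processing cannot explain a deficit already recorded in life.

The Cre transgene is the remaining passenger, being absent from the floxed controls. The matching buffer groups argue against meaningful baseline toxicity. A Cre effect appearing only in diabetes is not formally excluded, but is less plausible than loss of a stress-response factor mattering under stress. The mosaic expression of Chx10-Cre would tend to understate the knockout effect.

The supported conclusion is that retinal XBP1 is dispensable for these measures in healthy males of this age, but helps preserve function and photoreceptor synapses during prolonged diabetes. Given comparable hyperglycaemia in the two genotypes, its loss increases the b-wave deficit from about 10% to 35%. The parallel synaptic loss fits impaired transmission from rods to bipolar cells, especially if a-waves are relatively preserved. Because Chx10-Cre acts in retinal progenitors, the result does not identify which retinal cell type needs XBP1.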